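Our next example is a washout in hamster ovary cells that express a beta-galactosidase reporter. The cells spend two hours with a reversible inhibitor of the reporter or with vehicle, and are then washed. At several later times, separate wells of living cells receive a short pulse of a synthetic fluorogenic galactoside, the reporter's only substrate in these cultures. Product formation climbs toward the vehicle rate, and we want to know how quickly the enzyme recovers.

Ordinarily you would divide the treated rate by the vehicle rate, which misleads if substrate piles up during inhibition. That happens with the cholesterol-esterifying enzyme ACAT. Its cholesterol accumulates nearby, an oleate pulse overshoots after washout, and you must assay lysates in cholesterol-rich micelles instead.

But look at when our substrate arrives. These cells first meet it during the pulse, so none could have collected while the reporter was blocked. Go ahead with the living cells. Subtract background, take initial slopes, and plot each as a percentage of vehicle at the same time.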